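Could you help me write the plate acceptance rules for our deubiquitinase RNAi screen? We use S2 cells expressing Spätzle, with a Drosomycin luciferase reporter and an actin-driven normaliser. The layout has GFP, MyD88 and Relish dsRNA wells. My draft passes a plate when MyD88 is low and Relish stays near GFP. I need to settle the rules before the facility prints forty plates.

Change the Relish rule first, because it could reject good plates. This response needs Relish as well as Dorsal, even though upstream Imd components are dispensable. Put Kenny or Imd dsRNA in those wells. Pass plates when that control stays near induced GFP and MyD88 falls towards uninduced GFP. Confirm that the replacement dsRNA works by suppressing Attacin A induction with it, using heat-killed E. coli as the stimulus. Findings on Relish vary between labs, so run a pilot containing all these controls, plus Relish and Dorsal, before printing.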